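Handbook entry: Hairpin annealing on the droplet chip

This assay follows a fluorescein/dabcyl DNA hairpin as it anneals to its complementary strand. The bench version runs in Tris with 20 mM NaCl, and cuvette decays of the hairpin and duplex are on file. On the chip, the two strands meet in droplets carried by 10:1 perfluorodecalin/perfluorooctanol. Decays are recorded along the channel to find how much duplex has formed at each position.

1. Prepare every aqueous inlet in 150 mM NaCl, 25 mM Tris (pH 7.5) and 0.2 mM MgCl2. In these droplets, low salt can distort hairpin decays even when salt changes nothing in cuvettes.
2. Record hairpin and duplex in both formats, because cuvettes alone cannot reveal the distortion. Accept differences of about 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in duplex lifetime.
3. If they disagree, raise salt in both until they converge. The 150 mM value rests on one system, so yours may need more.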